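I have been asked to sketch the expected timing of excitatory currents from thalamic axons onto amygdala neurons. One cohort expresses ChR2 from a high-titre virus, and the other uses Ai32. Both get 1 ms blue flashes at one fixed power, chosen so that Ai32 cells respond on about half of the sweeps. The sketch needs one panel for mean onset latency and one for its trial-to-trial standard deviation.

Responses on only half of the sweeps mean that the light sits near threshold for the reporter axons. That decides how I draw the second panel.

My first thought is that weaker expression should make currents both later and more scattered. I know that this reasoning fails when a strong, brief flash recruits many axons reliably. In that case the extra delay repeats on each trial, and adding a constant leaves a standard deviation unchanged.

Here I have no such constant. An axon that barely reaches threshold approaches it slowly, so small fluctuations move its spike earlier or later, or prevent it altogether. Few axons will contribute on any sweep, leaving little smoothing. The viral axons, presumably with more ChR2, should have more margin at the same power.

I will therefore keep my first sketch, with longer latency and higher jitter for Ai32, and leave the sizes to pilot data. I will calculate each cell's mean and standard deviation from successful single sweeps and report the failure rate alongside them.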